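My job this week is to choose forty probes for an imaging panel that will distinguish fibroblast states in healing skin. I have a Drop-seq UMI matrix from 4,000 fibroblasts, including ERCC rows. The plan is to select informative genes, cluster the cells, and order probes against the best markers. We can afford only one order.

My panel depends on that first selection. Spike-ins can be far noisier than endogenous genes, so an ERCC curve could discard the abundant markers that image best.

I will drop the ERCCs and calculate a Poisson baseline. With gene counts k, endogenous cell totals N and n cells, I need M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Sampling predicts V = M, so I will cluster on genes with high V/M. Support for this differs among labs, so before ordering I will verify that faint genes have ratios near one.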